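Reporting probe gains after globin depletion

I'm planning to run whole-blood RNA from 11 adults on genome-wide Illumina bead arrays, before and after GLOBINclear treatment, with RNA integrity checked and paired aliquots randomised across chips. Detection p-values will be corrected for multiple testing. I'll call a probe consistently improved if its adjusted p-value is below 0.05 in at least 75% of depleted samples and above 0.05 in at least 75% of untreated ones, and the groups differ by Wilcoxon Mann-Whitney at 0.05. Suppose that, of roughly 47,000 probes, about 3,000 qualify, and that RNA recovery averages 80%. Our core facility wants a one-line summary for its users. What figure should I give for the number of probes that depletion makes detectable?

Let's first see what a probe has to do to qualify. With 11 donors, 75% means detection in at least nine depleted samples and non-detection in at least nine untreated ones.

Could chance supply a long list when we screen 47,000 probes? Suppose depletion does nothing, and take a probe sitting right on the threshold, detected half the time. Its chance of nine or more detections out of 11 is about 3.3%, and the same holds for nine or more failures. Treating the calls as independent, we get about 0.1% for both together. Even if every probe sat at that worst point, we would expect only about 50, against 3,000 observed. Most probes are clearly on or off, and shared donors make opposite calls less likely still. Chip effects could shift many probes together, but randomisation keeps them from lining up with treatment. Chance is far too small an explanation.

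Could losing 20% of the RNA distort the count? With equal amounts labelled and hybridised, that is mainly a cost in yield, and integrity has been checked. Losing material would tend to remove signals, whereas removing globin gives other transcripts a larger share of the labelled sample and lowers background. The gain makes physical sense, and we have no reason to scale it by recovery.

We should therefore give about 3,000, keeping the word "consistently" because probes that improve in fewer donors are not counted. Our line could read: "In whole blood from 11 adults, GLOBINclear made about 3,000 of roughly 47,000 Illumina probes consistently detectable (detected in at least 75% of depleted samples and undetected in at least 75% of untreated ones), with about 80% RNA recovery."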